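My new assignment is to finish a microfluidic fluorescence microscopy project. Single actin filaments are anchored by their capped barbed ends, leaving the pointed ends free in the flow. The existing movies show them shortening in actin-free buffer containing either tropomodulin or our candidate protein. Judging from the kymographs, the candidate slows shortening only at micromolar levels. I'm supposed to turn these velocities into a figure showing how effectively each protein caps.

Watching individual filaments doesn't change what was measured. With no monomers in the flow, these movies reveal only subunit loss. A capper can shut down addition with something like one percent of the dose needed to slow loss, so a figure built from shortening could put the proteins in the wrong order for growth.

I need movies with 2 µM monomeric actin flowing, without profilin, which would itself prevent pointed-end growth. Above all, each protein needs a fresh concentration series beginning at a few nanomolar and widened until I have points on either side of the transition. Pointed ends grow slowly, so I'll record long enough to resolve length changes and include pauses in the average velocities.

For each direction, I'll fit v/v₀ = 1 − A·c/(K + c), where v₀ is velocity without test protein, c is concentration, A is maximal inhibition and K is the midpoint. Growth and shortening get separate panels, and I'll call the growth K an apparent dissociation constant. Support for such a split is limited to one family of purified proteins, so the new movies must decide whether ours shows it.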